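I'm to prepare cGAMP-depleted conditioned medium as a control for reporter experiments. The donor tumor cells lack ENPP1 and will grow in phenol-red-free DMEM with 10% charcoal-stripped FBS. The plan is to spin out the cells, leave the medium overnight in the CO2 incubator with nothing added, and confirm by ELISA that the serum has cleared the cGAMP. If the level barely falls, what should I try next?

The standard suspect for a stalled metal-dependent enzyme is a chelator, but nothing is being added to this medium.

I'm less comfortable that the job relies on an activity known from a raw material, while I'll be using a processed version. A treatment is described by what it is meant to remove, and that tells me little about what else survives. Most of the protein can come through without one particular enzyme still working.

Here the treatment is charcoal stripping, aimed at small lipophilic molecules, and the enzyme is the soluble ENPP1 of ordinary FBS. My donor cells supply none, so everything rests on the serum. If its activity is missing, I could waste days on longer incubations or more of the same serum, and my "depleted" control would still contain cGAMP.

In fact, commercial stripped FBS has been reported not to hydrolyze cGAMP. The reason is unknown and the evidence covers one product, but I should expect most of the cGAMP to survive the night in this medium.

So my next move would be to change the enzyme source. I'll add 100 ng/mL cGAMP to cell-free media containing 10% stripped or 10% ordinary FBS, and sample at zero and 20 hours. For an ELISA midpoint of 2 ng/mL, I'll dilute everything 1:50 and also run the ordinary-serum endpoint less diluted. If only ordinary FBS clears the spike, I'll use it for the depletion, match the serum in the comparison medium, and confirm the loss by ELISA.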